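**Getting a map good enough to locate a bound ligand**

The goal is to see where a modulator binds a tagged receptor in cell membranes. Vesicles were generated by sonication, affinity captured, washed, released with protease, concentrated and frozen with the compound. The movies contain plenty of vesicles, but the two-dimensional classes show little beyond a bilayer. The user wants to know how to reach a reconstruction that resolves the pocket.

**Likely cause:** The images may lack the signal-to-noise needed for alignment. Affinity eluates probably carry small proteins and debris that cloud the ice without appearing as particles. Further classification cannot clean the sample, and spin filters keep whatever exceeds their cutoff.

**Remedy:** Remake the sample with a gel-filtration step at 4 °C. Bring the eluate to 0.5 ml using a 100 kDa filter, clarify it at 10,000g for 2 minutes, and apply it to a Superose 6 Increase 10/300 in elution buffer. Keep the void peak, at roughly 8.5–9 ml, where vesicles emerge ahead of smaller material. Concentrate this to around 30 µl, add the modulator and freeze promptly. If recovery is low, look for very small vesicles in later fractions.

**Confirmation:** The improvement can be large, but support for it is qualitative and narrow. Before a long collection, compare contrast, distribution and class averages with and without the column, matching vesicle concentration and ice thickness. A dominant void peak does not establish that the input was clean, since vesicles scatter light.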